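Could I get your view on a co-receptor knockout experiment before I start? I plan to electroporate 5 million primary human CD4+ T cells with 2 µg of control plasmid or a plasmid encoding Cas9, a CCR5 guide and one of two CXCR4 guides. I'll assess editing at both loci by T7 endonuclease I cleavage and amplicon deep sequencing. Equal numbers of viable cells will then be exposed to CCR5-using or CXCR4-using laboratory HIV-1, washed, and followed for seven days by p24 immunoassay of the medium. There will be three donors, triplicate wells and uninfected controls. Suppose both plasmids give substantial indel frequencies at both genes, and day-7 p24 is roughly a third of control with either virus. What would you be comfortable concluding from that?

My first question is whether something other than receptor loss could lower p24 threefold. Cas9 can cut partly matching sites, and CCR2 deserves a look because it resembles CCR5. To explain this result, however, an unintended mutation would have to disable something the virus needs, or impair the cells, in a large share of the population. Scattered off-target indels are unlikely to do that, whereas substantial editing of the known entry receptors predicts the result directly. Agreement between two CXCR4 guides makes an artefact of either one less likely, although it does not test the shared CCR5 guide. I see off-target cutting as important for therapeutic safety but an unlikely explanation here.

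I also wonder whether the edited cultures might simply contain fewer healthy cells. Both groups are electroporated with plasmid, and equal viable numbers are challenged, which removes most of that concern. The remaining difference in growth or survival would have to be considerable, and counting the uninfected wells through day 7 would reveal it.

Then I consider what bulk sequencing says about individual cells. It does not show how many lost both copies of both genes, and some indels will preserve function. Residual p24 is therefore expected from cells that retain the relevant receptor. Since p24 accumulates over several rounds of infection, a two-thirds reduction need not mean that two-thirds of the cells are resistant.

I would be comfortable concluding that either construct edits both genes in primary CD4+ T cells and makes the population partially resistant to the CCR5-using and CXCR4-using strains tested, with about threefold lower virus output at day 7, most likely through co-receptor loss. That is a sound proof of principle. Claiming that individual cells resist both viruses would take co-staining or single-cell genotyping, ideally with a challenge of the double-negative cells.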